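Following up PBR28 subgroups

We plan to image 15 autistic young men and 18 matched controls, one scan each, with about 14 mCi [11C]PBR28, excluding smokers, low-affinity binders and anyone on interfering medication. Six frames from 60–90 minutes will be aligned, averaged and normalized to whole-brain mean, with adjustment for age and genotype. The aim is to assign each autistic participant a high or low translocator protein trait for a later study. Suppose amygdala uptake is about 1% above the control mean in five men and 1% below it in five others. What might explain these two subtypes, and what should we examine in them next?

These results would not establish two subtypes. The likeliest explanation is ordinary measurement variation around a common mean, and you should not assign anyone a high or low trait from them.

The amygdala is small, and by 60–90 minutes carbon-11 has passed through roughly three to four and a half half-lives, so counts are limited. Slight motion, registration error and spill-over from neighbouring tissue add further uncertainty. As a rough estimate, normalized amygdala uptake can differ by several percent between scans of the same person. Your two sets of men sit only 1% either side of the control mean, so many would swap labels if scanned again.

The split itself is also unremarkable. Any continuous measurement puts some people just above the mean and others just below it, and the controls would almost certainly divide in the same way. Your exclusions and adjustments reduce confounding, but they do not remove the error in an individual value. Nor can the six frames establish stability, because they share one injection, one session and one physiological state. A trait must persist over time, which a single scan cannot show.

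I would therefore not search these ten men for immune, genetic or clinical explanations, since many comparisons between groups of five would readily yield chance findings. Report uptake as a continuous measure, with the group difference and its confidence interval.

If individual classification remains the aim, examine repeatability next. Rescan participants and controls some weeks apart under the same protocol, and estimate the within-person error and intraclass correlation. Include arterial sampling if the trait is meant to reflect overall TSPO binding, because whole-brain normalization removes global differences. Subtypes would be worth pursuing only if stable differences clearly exceeded that error and formed distinct groups in a larger sample.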